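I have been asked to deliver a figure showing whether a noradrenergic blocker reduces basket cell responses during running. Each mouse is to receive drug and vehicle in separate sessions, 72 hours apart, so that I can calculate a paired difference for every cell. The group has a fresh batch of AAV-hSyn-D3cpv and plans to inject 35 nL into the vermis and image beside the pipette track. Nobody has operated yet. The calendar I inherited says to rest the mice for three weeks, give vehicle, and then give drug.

My paired difference means something only if the cell is healthy on both days. These interneurons can be imaged by days 3–4, but may last only until about day 6, or day 12 with mannitol. After three weeks I could be studying a few survivors, and with the drug always second, deterioration could pass for a drug effect. I need to fix the calendar first.

I will count injection as day 0 and use cautious deadlines of day 5 without mannitol and day 10 with it. The latest start is deadline − (sessions − 1) × spacing. Without mannitol, that gives 5 − 3 = day 2, before the mice have recovered. With it, I get day 7. I will book days 6 and 9, leaving one day spare.

That means adding intraperitoneal mannitol (15%, 30 mL/kg, 15 minutes before the virus) to our approved protocol. I will fit windows 24 hours after injection, since the timings may differ with same-day implantation.

Handling, wheel familiarization and injection habituation must all happen before surgery. After about three days of recovery, I can train head fixation and map cells if the mice are well. If steady running takes longer to learn, I will implant headplates in an earlier operation.

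The evidence behind these dates is thin, so I will pilot our batch and dose first. I will take stacks of the same cells every two to three days from day 3, looking for beaded axons, swollen somata and missing cells. My real deadline will be two to three days before the first change.

Half the mice will get the drug first. I will repeat the stacks at both sessions and on day 12, and flag recordings made shortly before damage appeared. Damage in previously unimaged fields would argue against the laser as its cause. I will not accept moderate brightness or normal resting calcium as proof of health.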